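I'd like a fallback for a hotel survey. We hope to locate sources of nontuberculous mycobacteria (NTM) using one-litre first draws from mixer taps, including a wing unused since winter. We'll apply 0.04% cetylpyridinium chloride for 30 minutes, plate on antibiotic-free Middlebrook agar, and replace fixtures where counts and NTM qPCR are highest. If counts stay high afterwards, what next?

You would be attributing a mixed readout to a single source, which exaggerates that source whenever another contributes. Biochemists can overestimate a protein's release of DNA like this, because DNA that merely stops precipitating joins the same gel band.

On your plates, ordinary water bacteria that withstand the pretreatment join the NTM, so you might replumb the wrong wing. With heavy background, stagnant first draws may yield fewer than 10% confirmed NTM, although cleaner taps reach 75% or more. High qPCR doesn't establish what the colonies are.

Before replacing anything else, pair first draws with fully flushed samples and measure heterotrophic counts, distrusting selectivity at several thousand CFU/mL. Put a random tenth or more of the colonies through MALDI-TOF, correct each sample by its own confirmed share, and rank the taps again.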